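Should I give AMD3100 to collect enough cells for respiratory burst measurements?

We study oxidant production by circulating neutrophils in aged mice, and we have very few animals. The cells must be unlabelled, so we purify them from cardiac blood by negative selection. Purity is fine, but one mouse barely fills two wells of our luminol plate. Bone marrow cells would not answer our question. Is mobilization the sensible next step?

Best answer: Mobilization would change the population you sample, and it leaves a likely loss untouched. Mouse neutrophils frequently have platelets attached, and these aggregates are recovered poorly, probably because the kit discards them. A slow spin clears only unattached platelets. Try depleting platelets in the donor before you collect blood.

That may give you two to three times the yield, and no effect on later assays has been reported. The evidence is sparse, though, and the gain may vary with kit and anticoagulant. Treat the dose and threshold below as starting points for a pilot.

1. Stain untreated blood for Ly6G and CD41. If few neutrophils are CD41-positive, skip depletion. Also skip it if you want to study native platelet-neutrophil complexes or need platelets from the same mouse.
2. Obtain ethics approval, then inject anti-GPIbα at about 2 µg/g intravenously, several hours to a day ahead. Give controls an isotype antibody. Watch any mice expressing human FcγRIIA closely, since some antiplatelet antibodies cause shock or thrombosis in them.
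3. Use CD41 to verify a platelet drop of more than 90%. Be gentle, as the animals now bleed readily.
4. Bleed terminally into anticoagulant, note the volume, and count neutrophils in an aliquot before selection.
5. Divide purified neutrophils by blood volume for yield, and by starting neutrophils for recovery. Recovery tells you whether you lost fewer cells or merely had more circulating.
6. Measure the CD41-positive share of Ly6G-positive cells before and after the kit. Compare purity, viability, CD62L, CD11b, adhesion to your plate and the luminol response between groups. Switch only if recovery improves without activation.
7. Calculate donors as cells needed divided by the product of measured yield and blood volume per mouse, rounding up.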